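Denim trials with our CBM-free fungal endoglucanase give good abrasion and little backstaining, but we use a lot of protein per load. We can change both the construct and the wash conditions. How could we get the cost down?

I'd change the wash first. Without a CBM, much of the enzyme stays in the liquor, so lowering the liquor ratio from, say, 10:1 to 5:1 should let you cut the dose. Desize thoroughly, hold the optimum pH, and try 0.5 to 1 g/L nonionic surfactant. Longer cycles, more tumbling or a little pumice can also replace protein.

If that falls short, test a family 1 CBM fusion and a weaker-binding variant. Binding usually lowers the dose but can increase backstaining, which an anti-redeposition polymer helps control. Any leftover glycosylated linker may raise the dose needed, though some are neutral or helpful. Check by trimming it, leaving a few residues beyond the catalytic fold for stability. If activity fades during the cycle, prioritise stability instead.

Run each option at full, half and quarter dose, then compare backstaining, strength loss and total cost at equal abrasion, since extra machine time can swallow the enzyme saving.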